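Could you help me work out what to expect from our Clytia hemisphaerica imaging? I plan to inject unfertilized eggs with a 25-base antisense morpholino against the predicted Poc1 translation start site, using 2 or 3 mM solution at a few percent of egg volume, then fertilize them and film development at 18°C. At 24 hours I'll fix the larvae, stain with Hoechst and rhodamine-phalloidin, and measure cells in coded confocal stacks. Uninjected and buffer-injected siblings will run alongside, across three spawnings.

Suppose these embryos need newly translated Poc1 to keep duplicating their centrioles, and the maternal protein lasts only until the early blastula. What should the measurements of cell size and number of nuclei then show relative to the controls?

A start-site morpholino blocks new translation but leaves existing protein intact, so maternal Poc1 should support normal early cleavages. Once it runs out, centriole duplication fails, and division should slow or stall over the next few cycles. Because these embryos partition a roughly fixed volume without feeding, fewer divisions leave bigger cells.

At 24 hours, you should therefore see larger phalloidin-outlined cells and fewer nuclei, both per larva and per unit area, than in uninjected or buffer-injected siblings. Each missed division would roughly halve cell number and double cell volume. Failed mitoses may also leave some enlarged or irregular nuclei. Your films should show the groups diverging from around the early blastula.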